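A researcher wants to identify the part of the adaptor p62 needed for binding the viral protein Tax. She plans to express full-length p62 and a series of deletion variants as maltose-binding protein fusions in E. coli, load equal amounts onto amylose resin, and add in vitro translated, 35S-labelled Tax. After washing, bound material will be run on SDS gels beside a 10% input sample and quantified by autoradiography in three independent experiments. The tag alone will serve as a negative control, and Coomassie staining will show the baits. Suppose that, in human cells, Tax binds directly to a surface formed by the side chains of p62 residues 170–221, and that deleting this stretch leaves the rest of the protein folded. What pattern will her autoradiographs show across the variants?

The p62 bait is made in a bacterium, folds beside a solubilising tag, and then waits on resin without its usual modifications or partners. This would matter if Tax recognised a phosphate, a ubiquitin chain or a bridging protein. Here, however, binding is stipulated to be direct and to use the side chains of residues 170–221, which E. coli supplies just as a human cell does. The deletion also leaves the remainder folded, so loss of binding would not reflect general collapse. Cellular modifications might tune the affinity, but nothing suggests that they are required.

Tax, meanwhile, emerges into a translation lysate containing chaperones and then meets a large excess of immobilised bait. In reticulocyte lysate, it could also reach the beads indirectly, through ubiquitin bound by the p62 UBA domain or through lysate p62 joining the PB1 domain. Either route would have to retain a substantial share of the Tax to hide the deletion's effect. Lysate p62 should be scarce relative to the bait, and ubiquitinated Tax would migrate above the band being quantified, so faint background is the most that is likely.

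During washing, Tax begins to dissociate, although the dense bait favours rebinding. Variants lacking PB1 cannot oligomerise normally and may retain somewhat less. This could change band intensities, but it is unlikely to erase the distinction between having and lacking the binding surface.

The autoradiographs should therefore show a Tax band at about 40 kDa with full-length p62 and with variants that retain residues 170–221 intact. Variants lacking that stretch, including the internal deletion, should give little or no signal above maltose-binding protein alone, despite comparable Coomassie staining. Deletions that remove only part of it should weaken or abolish binding, depending on the contacts lost. The pattern will identify the region needed, at the resolution of the deletion boundaries.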